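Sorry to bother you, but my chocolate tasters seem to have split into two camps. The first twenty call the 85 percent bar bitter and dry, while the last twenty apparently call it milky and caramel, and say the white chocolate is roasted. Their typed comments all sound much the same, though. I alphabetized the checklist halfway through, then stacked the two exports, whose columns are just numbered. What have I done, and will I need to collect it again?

You've almost certainly stacked two different column orders, and you shouldn't need to collect anything again. Alphabetizing changed which word each column number stands for, so the last twenty people's ticks are being read under the old labels. That would explain why their comments still agree with everyone else's.

To repair it, work on copies of the two original exports:

- Recover both checklist orders. The current form gives the new one, and the version history, a printed ballot or your planning notes should give the old one. Copy the order from the form itself, since items such as "other" may have stayed at the end.
- Replace the numbers with attribute names in each export separately, watching for ID or comment columns that shift the count.
- Stack them by name, adding a column for checklist version.
- Compare the halves for each chocolate. The columns you were reading as milky and caramel should turn out to be words like bitter and dry, which is also the quickest check to do first.

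If the dark and white bars still look reversed, check whether the sample codes or chocolate order also differ between exports. If you can't tell how the software numbers its columns, submit a few dummy responses with one known tick each and see where they land.

Should the old order be lost, the second twenty are still recoverable from the current form. Avoid guessing the first group's labels from their ticks, because that builds in the answer you expect. At worst, you'd repeat that half.

Small differences may remain, since twenty people give noisy counts and words near the top get ticked more often. Next time, export with attribute names as headers, and you can then safely randomize the list for each taster.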